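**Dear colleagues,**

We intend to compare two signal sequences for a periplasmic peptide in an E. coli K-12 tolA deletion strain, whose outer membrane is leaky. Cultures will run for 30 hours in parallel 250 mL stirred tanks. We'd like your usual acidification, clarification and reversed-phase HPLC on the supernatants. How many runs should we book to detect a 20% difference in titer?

**Reply**

That calculation assumes that extraction is complete. If a reagent cannot get through whatever surrounds its target, every replicate reads low. Coarse cellulose powders, for example, yield too little glucose after the customary acid soak, probably because the acid penetrates slowly.

Mutants lacking tolA shed abundant outer membrane vesicles, which could keep acid from your peptide. Extra runs might then merely sharpen a comparison of the free fraction and favour the wrong construct.

For your strain this is a suspicion. After strong Lpp knockdown in stirred tanks, however, this assay can miss nearly everything, probably through vesicle enclosure, while spikes and microtiter samples look fine. Book one pilot per construct first. Heat whole early, middle and late supernatants in SDS buffer, quantify them on Tricine gels against purified peptide, and run HPLC on the same samples. If the methods agree within replicate error, use HPLC. Otherwise use the gel, and calculate the number of runs from its scatter across independent cultures.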